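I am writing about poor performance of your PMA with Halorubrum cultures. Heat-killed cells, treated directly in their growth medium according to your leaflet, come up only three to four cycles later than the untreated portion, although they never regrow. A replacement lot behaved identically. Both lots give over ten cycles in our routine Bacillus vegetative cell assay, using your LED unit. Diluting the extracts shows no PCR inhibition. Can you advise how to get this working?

The likeliest cause is the medium's salt, which weakens PMA binding to DNA. Simply diluting it risks lysing live Halorubrum. The protein S-layer may also hinder dye entry.

1. Treat purified DNA with and without PMA in both medium and low-salt buffer, cleaning it up before qPCR. Poor suppression only in medium confirms interference. If both work, check whether your heat treatment actually permeabilises the cells.

2. Resuspend cells in 2 M NaCl and 25 mM KCl, with 15% sucrose for osmotic support. Add EDTA to 5 mM for ten minutes to loosen the S-layer, checking that live cells round up. This is a Halobacterium recipe, so confirm that your live cells still exclude PMA.

3. Compare 50 and 100 µM PMA, applied once or twice, with live controls throughout. Amplify about 580 bp, since short targets escape suppression even after EDTA.

If suppression remains poor under conditions your strain tolerates, use plate counts or most probable number cultures.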